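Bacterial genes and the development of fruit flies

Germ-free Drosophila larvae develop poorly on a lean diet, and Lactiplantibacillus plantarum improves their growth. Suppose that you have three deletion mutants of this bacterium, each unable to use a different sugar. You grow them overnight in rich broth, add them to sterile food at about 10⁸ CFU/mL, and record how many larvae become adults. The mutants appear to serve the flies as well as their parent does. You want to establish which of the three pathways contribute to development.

The usual next step is to add vials or measure the larvae more finely, and then to declare the pathways dispensable. However, a heavy inoculum probably doubles as a meal, delivering nutrients already made in the broth. Extra precision leaves that compensation in place. A small inoculum must build its biomass from the larval diet, which puts its metabolism to the test. The most important change is therefore the dose.

1. Run each mutant and its isogenic parent at about 10³ and 10⁸ CFU/mL in one experiment. Wash the cells, verify the doses by plating, give equal food and include uninoculated controls.
2. Check that the parent reliably supports development at the low dose. If it fails, titrate upwards and use the lowest dose that works.
3. House sterile first instars individually, starting with five independent replicates. Score adults, stalled larvae and deaths daily for 14 days, or longer if the lean diet requires it.
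4. Count viable bacteria in the food over time and in last instars, especially at the low dose.
5. Fit the binomial mixed model adult ~ strain * dose + (1 | replicate). Compare each mutant with the parent within each dose, correcting for multiple comparisons.

Fewer adults despite normal bacterial counts point to a metabolic contribution, and recovery at the high dose indicates masking. If the counts also fall, the mutant may simply grow or colonise poorly. Confirm any hit by complementation. Call a pathway dispensable only when the low-dose confidence interval excludes a meaningful loss, and state the dose and diet.

The evidence for masking is narrow, being limited to fatty acid degradation by Escherichia coli in Aedes aegypti fed fish food. The mechanism is inferred and the threshold dose is unknown. Running both doses tells you whether it also happens in your flies.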